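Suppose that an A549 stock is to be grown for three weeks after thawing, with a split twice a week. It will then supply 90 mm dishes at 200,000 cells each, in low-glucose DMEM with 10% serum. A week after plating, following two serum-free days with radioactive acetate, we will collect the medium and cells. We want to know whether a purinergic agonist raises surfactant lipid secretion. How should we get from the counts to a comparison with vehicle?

Begin with the path of the label. Cells take up acetate, build it into lipids and release some of those lipids. Extracting the medium separates them from unused acetate. If C is the radioactivity in the counted portion of extract, B is the matching cell-free blank, and f is the fraction of the extract counted, then the labelled lipid released per dish is

L = (C − B) / f.

A dish with more cellular material can release more lipid without being more active. Dividing by its cell protein, P, in milligrams, gives

S = L / P.

The agonist's effect is then

R = mean S with agonist / mean S with vehicle.

This ratio is most useful when the cells are secreting well, so consider what else sets S. In A549 monolayers left unsplit in low-glucose DMEM, S is greatest about a week after seeding and then falls. By day 15, upwards of a third of the cells are dead or dying, and their membranes can contribute to L. Three weeks in the same dish would make a poor basis for the comparison.

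Here, however, the three weeks belong to a regularly split stock. The relevant clock starts when the assay dishes are seeded, which makes these day 7 cultures. The schedule is right as it stands.

1. Plate the dishes on day 0 and feed them on day 3.
2. On day 5, supply serum-free DMEM with 0.5 µCi/mL carbon-14 acetate, and give agonist or vehicle for matching periods.
3. On day 7, collect the medium, extract and count its lipids, and assay the cell layer for protein.
4. Stain unlabelled companion wells with annexin V and propidium iodide as usual, because reading L as secretion assumes largely intact cells.

Proceed on the planned dates, and report R with its uncertainty across independent platings.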